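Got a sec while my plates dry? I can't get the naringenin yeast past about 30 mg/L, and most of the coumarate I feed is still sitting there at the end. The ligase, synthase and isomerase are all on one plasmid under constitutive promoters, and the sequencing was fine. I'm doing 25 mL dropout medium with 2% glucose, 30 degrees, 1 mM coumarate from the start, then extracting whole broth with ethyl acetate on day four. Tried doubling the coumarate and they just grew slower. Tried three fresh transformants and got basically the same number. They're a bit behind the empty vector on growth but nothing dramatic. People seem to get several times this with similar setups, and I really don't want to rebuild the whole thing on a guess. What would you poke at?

My bet is the chalcone synthase step, either too little malonyl-CoA or too little active synthase. Leftover coumarate says feed isn't limiting, and matching transformants argue against a bad clone.

I'd first feed 0.2 mM portions over three days, starting after overnight growth, since coumarate and accumulated coumaroyl-CoA can stress the cells. Alongside that, try cerulenin at roughly 5, 15 and 50 µM once they've grown, to spare malonyl-CoA from fatty acid synthesis. If titer per OD rises, add the deregulated ACC1 S659A/S1157A variant on a second plasmid.

If it doesn't, add extra synthase copies, because that enzyme is slow and dosage often helps. Check your existing traces for phloretic acid too. Yeast Tsc13 diverts coumaroyl-CoA toward it, so a big peak means the ligase works and the synthase isn't keeping up. If there's hardly any and extra synthase does nothing, check ligase expression.

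Plasmid loss could also contribute, so plate day-four cells on selective and rich agar, and integrate the cassette if many have lost it.

For the next run, buffer the medium near pH 5.5 to 6, since dropout medium acidifies and makes coumarate more toxic, and sample daily. If production stops when the carbon runs out, try slow glucose feeding before any cloning.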